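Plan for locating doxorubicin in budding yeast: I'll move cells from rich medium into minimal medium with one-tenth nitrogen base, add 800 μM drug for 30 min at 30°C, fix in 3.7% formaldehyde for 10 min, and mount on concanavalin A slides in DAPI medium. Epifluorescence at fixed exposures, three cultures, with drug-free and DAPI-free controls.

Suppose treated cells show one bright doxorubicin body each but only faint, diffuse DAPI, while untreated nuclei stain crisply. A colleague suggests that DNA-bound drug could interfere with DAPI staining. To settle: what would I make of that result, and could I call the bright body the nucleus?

I'll follow the drug in from the medium. Some is pumped out, some sticks to membranes, and some, being a weak base, can collect in the acidic vacuole. The rest can intercalate into nuclear and mitochondrial DNA. At 800 μM outside, even modest entry could load that DNA heavily.

Next comes fixation. Formaldehyde can link doxorubicin to DNA, while pH gradients collapse and free drug washes away, so my image probably favours the bound pool. That points towards the nucleus, especially as mitochondrial DNA would give several small spots. However, intercalation strongly quenches doxorubicin, so a smaller pool retained elsewhere could look disproportionately bright. A single body could still be a vacuole.

Then DAPI arrives at DNA that is already occupied. Intercalation distorts the helix and puts the drug's sugar in the minor groove, where DAPI binds. Any DAPI that does bind emits near 460 nm, where doxorubicin absorbs, and can transfer its energy over a few nanometres. I estimate that roughly one drug molecule per ten or twenty base pairs would dim it substantially, which is quite plausible at this dose. Both effects would erase the crisp nucleus and leave diffuse background.

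Could the DNA have been destroyed instead? That would require wholesale degradation within 30 minutes, far beyond the breaks I would expect. I can demonstrate interference by adding drug to fixed, untreated cells and seeing whether their DAPI signal fades too.

I think my colleague is probably right, and I would read the faint DAPI as interference from DNA-bound drug. The bright body is probably the nucleus, but I can't identify it from these images because my marker has failed in the treated cells. I would repeat with Nup49-GFP, checking bleed-through with single-label controls, and call the body nuclear if it lies inside that ring and apart from the vacuole.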